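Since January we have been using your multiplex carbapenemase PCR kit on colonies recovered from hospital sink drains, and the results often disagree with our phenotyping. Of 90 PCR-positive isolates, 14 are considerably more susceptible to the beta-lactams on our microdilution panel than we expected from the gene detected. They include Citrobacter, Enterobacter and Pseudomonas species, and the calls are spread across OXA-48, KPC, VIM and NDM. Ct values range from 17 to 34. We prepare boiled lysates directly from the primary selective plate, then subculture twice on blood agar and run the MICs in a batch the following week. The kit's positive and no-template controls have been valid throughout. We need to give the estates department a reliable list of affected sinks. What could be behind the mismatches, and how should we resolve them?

Most likely, the lysate and the MICs tested different populations.

1. Primary drain plates often carry mixed growth or background DNA, especially suspect with Cts around 30 or above. Purify and identify each colony type.
2. Plasmids can be lost on blood agar. Recover the earliest stock on selective agar and freeze promptly.
3. Genuine producers, particularly OXA-48, can have low MICs. Check temocillin in Enterobacterales. VIM and NDM producers can test ceftazidime-avibactam susceptible, possibly because the broth has too little zinc for them. Confirm activity by mCIM with and without EDTA before blaming zinc.
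4. PCR also detects broken genes. Sequence PCR-positive, mCIM-negative isolates.

For all 14, repeat PCR, MICs and mCIM from one pure culture, including an extraction blank. Testing the previous MIC cultures is quickest: a negative PCR points to the first two causes, a strong positive to the last two. Send us persistent mismatches for investigation.

Give estates the sinks with PCR-positive pure isolates, whatever their MICs. List the rest as provisional and resample them.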